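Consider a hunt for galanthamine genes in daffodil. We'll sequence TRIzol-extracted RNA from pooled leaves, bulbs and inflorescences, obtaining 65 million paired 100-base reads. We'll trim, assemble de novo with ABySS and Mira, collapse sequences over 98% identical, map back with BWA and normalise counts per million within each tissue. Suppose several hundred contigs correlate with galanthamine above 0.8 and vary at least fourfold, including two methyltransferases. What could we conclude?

Your counting approach grew up on organisms with good references and fairly distinct genes, and it assumes that reads can be assigned to the right transcript. Daffodils are highly heterozygous and often polyploid, so alleles and paralogues may be split or merged. However, every tissue is mapped to the same assembly, so a contig's length and mappability largely cancel in comparisons between tissues. Collapsing near-identical sequences also reduces splitting. Merged paralogues could blur individual patterns, but are unlikely to manufacture fourfold differences wholesale.

Counts per million also assumes broadly similar RNA composition, which photosynthetic leaves and storage bulbs lack. Still, even if dominant transcripts took half of one library and none of another, the remaining genes would shift only twofold. That could promote borderline contigs, but would not alone meet your threshold.

The larger limit is that correlation screens draw their strength from many distinct conditions, and you have three tissues. With three points, roughly one in five random patterns exceeds a correlation of 0.8. Several hundred hits are therefore unsurprising, and will include many genes that are simply active in the galanthamine-rich organ.

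You could conclude that you have a useful shortlist, with the two methyltransferases as sensible first candidates, but no demonstrated pathway genes. Prioritise whichever resembles a catechol-type O-methyltransferase, confirm its full sequence and tissue pattern by cloning and qPCR, and test the recombinant protein with norbelladine and S-adenosylmethionine. Formation of 4′-O-methylnorbelladine would supply the functional evidence that the correlation cannot.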